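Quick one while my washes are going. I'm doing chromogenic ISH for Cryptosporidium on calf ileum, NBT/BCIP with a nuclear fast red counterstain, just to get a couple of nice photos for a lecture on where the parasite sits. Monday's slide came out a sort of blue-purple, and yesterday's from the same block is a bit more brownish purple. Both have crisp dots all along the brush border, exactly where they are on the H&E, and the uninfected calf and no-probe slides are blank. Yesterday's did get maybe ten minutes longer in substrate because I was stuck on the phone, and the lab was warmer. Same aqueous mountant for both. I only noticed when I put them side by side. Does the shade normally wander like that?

Yes, that's normal. NBT/BCIP ranges from blue to brownish purple with development time, temperature and buffer pH, so ten extra minutes in a warmer lab could easily do it. With crisp dots in the right place and blank controls, both slides are good.

Photograph whichever stands out better against the red, which will probably be Monday's. Set the white balance on an empty area, then take a 20x view for orientation and a 100x oil view of the brush border. A matching H&E field alongside will make the location easy for students to see.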